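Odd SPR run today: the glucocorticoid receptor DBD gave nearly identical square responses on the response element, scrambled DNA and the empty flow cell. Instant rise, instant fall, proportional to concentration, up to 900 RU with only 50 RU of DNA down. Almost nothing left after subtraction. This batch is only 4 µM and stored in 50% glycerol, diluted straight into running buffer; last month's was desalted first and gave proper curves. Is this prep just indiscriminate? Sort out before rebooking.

This looks like a bulk refractive index signal from the glycerol, so it tells you nothing about specificity. The response is the same on the empty cell, and 50 RU of DNA should bind only a few tens of RU of DBD. Glycerol gives roughly 1,000 RU or more per percent, and its concentration rises in step with the protein. Even a 100-fold dilution leaves 0.5% glycerol with just 40 nM protein.

To confirm, inject storage buffer alone through the same dilutions, which should reproduce the squares. Then exchange the protein into running buffer on a spin desalting column, as last month. Keep reducing agent present, leave out EDTA to protect the zinc fingers, and remeasure the concentration. If you can't afford the losses, match the glycerol in every sample and the running buffer, and subtract both the reference cell and blank injections.

The lack of signal after subtraction still needs explaining. If 900 RU was your top injection, that suggests only about 60 nM protein, and a small binding signal could be lost in the subtraction error. Run the desalted prep from about 2 to 500 nM, with last month's batch alongside if any remains. If only the old batch binds, suspect zinc loss or oxidation in the new one. If neither does, capture fresh DNA. A quick gel shift would check activity before you rebook.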